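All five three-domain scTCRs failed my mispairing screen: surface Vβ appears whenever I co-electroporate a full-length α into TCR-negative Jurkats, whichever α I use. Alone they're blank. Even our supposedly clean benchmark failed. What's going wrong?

Most likely, your screen is overstating mispairing because nothing competes. A three-domain scTCR has an unpartnered Cβ, so it stays inside the cell alone but can assemble with CD3 once almost any α arrives. In a T cell, β chains capture that α and your Cα competes for the scTCR, so don't reject anything yet.

Rerun the benchmark and one candidate alone, with Cα, with α, and with both, titrating α mRNA over about a tenfold range. Repeat the α arms with a nonparental full-length β from another Vβ family. Use several human α chains, since mouse ones exaggerate pairing with mouse Cβ. Favour low scTCR Vβ staining with α plus β, relative to the Cα well. There is no established cutoff, so compare with the benchmark and replicate variation. Once Cα is present, Vβ can't distinguish correct from mispaired receptor, so read how much multimer binding survives.

Include an α-only well too. If that is Vβ-positive, either your line retains an endogenous β that your antibody recognises, or a reporter is spilling into the Vβ channel. An unstained tube separates these, and the fixes are a double-knockout line or fresh compensation.

For finalists, make a CDR3α point mutant that expresses with Cα but loses multimer binding. If the intact parental α restores binding, it is replacing your Vα, which could create new specificities. Confirm in primary T cells, since Jurkats can miss this.

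If pairing survives competition, stabilise the variable domains with a Vα-linker disulfide, though Cα borrowing may remain, and add the extra Cα-Cβ disulfide. Failing that, knock out TRAC in the final T cells.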